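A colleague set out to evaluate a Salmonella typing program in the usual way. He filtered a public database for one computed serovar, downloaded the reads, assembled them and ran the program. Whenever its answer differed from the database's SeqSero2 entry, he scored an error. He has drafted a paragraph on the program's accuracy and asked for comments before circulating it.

A stored serovar call records one run of a program, and your own run of that program may give another name. If a few percent of labels shift toward one related serovar, they can account for most of the errors charged to the new tool. I would therefore rerun SeqSero2 locally on every isolate before scoring anything.

He should also obtain bettercallsal calls from reads and SISTR calls from assemblies. The stored label and SISTR's antigen, core genome MLST (cgMLST) and overall calls each need their own column. For every pair of sources, he should divide matching calls by isolates compared, then sort conflicts by alternative serovar and differing antigen, tallying incomplete formulas separately.

Isolates with several bettercallsal serovars and SISTR quality warnings should be set aside as probable mixtures. SeqSero2 can join antigens from two strains and name a third serovar.

The remaining conflicts need sequence evidence. He should add references for each alternative serovar, ideally laboratory-confirmed, and build a tree of the disputed locus that also includes undisputed isolates. That means fliC or fljB for H antigens, and rfb for O antigens. He should then cluster cgMLST allele profiles and, separately, pangenome gene content.

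Where local calls, the tree and the clustering all oppose the stored name, he should relabel or exclude the group. SISTR's cgMLST label cannot overrule this, since it names the nearest reference, whose antigens may differ. Groups renamed only by genome similarity stay unresolved, because a serovar can span several lineages. He should score with and without them and check representatives with antisera if possible.

Finally, the paragraph should say concordance, because bettercallsal takes its reference labels from the same database. It should note that his filter missed members filed under other names. Evidence on how often stored calls shift is narrow, so he should report his own rate.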